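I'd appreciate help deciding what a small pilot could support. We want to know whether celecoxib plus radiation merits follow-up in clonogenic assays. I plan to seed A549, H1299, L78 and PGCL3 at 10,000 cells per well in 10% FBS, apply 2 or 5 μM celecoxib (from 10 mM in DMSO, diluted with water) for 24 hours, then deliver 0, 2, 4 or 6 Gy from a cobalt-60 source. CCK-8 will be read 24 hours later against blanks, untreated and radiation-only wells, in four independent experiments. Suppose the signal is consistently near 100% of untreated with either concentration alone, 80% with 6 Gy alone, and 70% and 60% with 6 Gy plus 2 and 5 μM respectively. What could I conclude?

If the clonogenic follow-up failed despite a clean pilot, I would look first at what was measured. CCK-8 reports total dehydrogenase activity, and 24 hours after irradiation most cells destined to lose reproductive capacity are still metabolising. Your extra drop could therefore reflect deeper arrest, lower metabolism or earlier death of already doomed cells. That is quite plausible, but it is what the follow-up is meant to resolve.

A ceiling is the other possibility your controls could miss. After two or three days, 10,000 cells may approach confluence in a 96-well plate, concealing a drug-only effect. It would have to conceal a loss of about 25% at 5 μM, whereas celecoxib alone generally needs tens of micromolar to inhibit growth substantially in serum. That makes it an unlikely full explanation, and a cell-number titration would check it.

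DMSO rises with drug dose, but only to 0.02% and 0.05%, and it tends to protect against radiation. It is not a credible cause of the extra loss.

You could conclude that celecoxib, at concentrations with no detectable effect alone, lowers the early metabolic signal after 6 Gy in a concentration-dependent way. Independent action predicts about 80%, so 70% and 60% represent further relative reductions of 12.5% and 25%. That merits clonogenic follow-up, although it does not yet establish radiosensitisation or COX-2 dependence. Take both concentrations forward across 0 to 6 Gy with matched vehicle, count colonies at roughly 10 to 14 days, and normalise each curve to its own unirradiated plating efficiency.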